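A tool aimed at a whole population often reaches only part of it, and the members it misses carry on working.

Soon after a heart attack in mice, a fluorescent reporter for activated fibroblasts misses most cells that already contain the activation protein, probably because the reporter lags. Several days later, the two agree well.

In the adult mouse brain, DNA pulsed in from a fluid-filled cavity labels almost none of the stem cells that form spheres in culture. The route probably favours cells lining the cavity, so a knockout delivered this way could make an essential gene look unnecessary.

Both methods yield convincingly bright cells, which tell us nothing about those left out. Now try a scheduling problem.

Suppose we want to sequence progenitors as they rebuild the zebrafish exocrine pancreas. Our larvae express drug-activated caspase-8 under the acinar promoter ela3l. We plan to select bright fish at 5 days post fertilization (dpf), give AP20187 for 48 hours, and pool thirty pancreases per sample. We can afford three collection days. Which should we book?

Before opening the calendar, ask whom the drug will reach. As in the heart, a promoter is still switching on across the population. As in the brain, the cells we miss can go on to multiply. Acinar tissue proliferates rapidly at 5–7 dpf, and immature cells probably express the caspase only after washout. Roughly 6% remains and regrows early, so we could mistake its expansion for a progenitor programme.

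The brain calls for another delivery method, but we need only another date, set by the fall in developmental proliferation. Give 5 µM AP20187 at 7–9 dpf. Loss is then virtually complete, and recovery is delayed, apparently arising from ela3l-negative progenitors. Book days 2 and 4 after washout to cover the pause, and day 6 to catch recovery starting. In siblings, use EdU labelling to check that dividing acinar cells are nearly absent through day 4.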